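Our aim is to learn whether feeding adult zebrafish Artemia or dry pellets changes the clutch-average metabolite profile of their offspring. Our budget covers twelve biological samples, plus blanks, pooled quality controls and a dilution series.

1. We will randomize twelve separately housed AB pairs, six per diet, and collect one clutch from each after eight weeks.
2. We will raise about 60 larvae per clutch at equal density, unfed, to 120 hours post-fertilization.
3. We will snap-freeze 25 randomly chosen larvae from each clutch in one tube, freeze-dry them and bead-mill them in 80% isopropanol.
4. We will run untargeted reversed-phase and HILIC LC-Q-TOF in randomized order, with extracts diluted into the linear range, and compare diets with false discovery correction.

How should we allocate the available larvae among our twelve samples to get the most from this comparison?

Diet is assigned to the parents, so the independent unit is the pair, and there are six per diet however many larvae go into the tubes. With twelve samples available, splitting one clutch into two would mean dropping another family. Mixing clutches would blur the variation between families that the diet effect has to be judged against. Single larvae would reveal differences among siblings, but the aim is the clutch average.

I wonder whether using all 60 would be better than 25. A random pool of 25 already cuts the sampling noise to a fifth or less of the spread among individuals, so I expect differences between clutches to dominate. More tissue would buy little precision, and the spare larvae make equal pools achievable if some clutches suffer losses.

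Larger pools might also offer little extra signal. Isopropanol pulls out plenty of lipid along with the smaller metabolites, and that can suppress ionization, so a richer extract would probably just need more dilution. The dilution series already addresses this. The solvent and beads can also release material from the tubes, but the blanks should expose it, while randomized order and pooled controls cover instrument drift.

Artemia supplies pigments and fatty acids of its own, so I would worry about measuring gut contents if the larvae were eating it. They are unfed, however, and dietary compounds arriving through the yolk are part of the effect being sought. Diet could change clutch size as well, but equal rearing density keeps that from becoming a crowding effect. Separate housing also prevents a shared tank from masquerading as a diet.

Six pairs per diet may miss subtle changes after false discovery correction, but no rearrangement of larvae can create more independent families. I am confident that the proposed allocation is the right one for this budget. I would go ahead as written, with one pool of 25 randomly chosen larvae from each of the twelve clutches.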